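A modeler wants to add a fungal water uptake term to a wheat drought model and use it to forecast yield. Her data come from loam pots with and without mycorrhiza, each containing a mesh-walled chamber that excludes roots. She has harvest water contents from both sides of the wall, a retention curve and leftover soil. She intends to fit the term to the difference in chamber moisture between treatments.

Question 1: Why might her yield forecast be too optimistic?

Answer: In drying loam, the wall can act as a partial air gap that hyphae seem to span. Her model already lets water flow through continuous soil, so fitting that restored flow as fungal uptake would count it twice.

Question 2: What should she measure first?

Answer: She must measure the wall's own effect, which has been tested in very few soils. She packs replicate fungus-free cores to pot density and 5 cm height, half with mesh across the center. She saturates them and allows evaporation from above, weighing twice daily while tensiometers record 1.25 cm above and below center. A steeper gradient with mesh at matching flux signals a barrier.

Question 3: Which depletion could justify the new term?

Answer: She converts outside moisture to potential, locates it among the upper readings, and converts the paired lower readings into two expected chamber moistures. Controls should agree with the mesh value. Only colonized chambers drier than the undivided value support extra uptake, after allowing for uncertainty, distance, drying rate and extrapolation. Agreement with that value still leaves benefits through soil structure untested.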